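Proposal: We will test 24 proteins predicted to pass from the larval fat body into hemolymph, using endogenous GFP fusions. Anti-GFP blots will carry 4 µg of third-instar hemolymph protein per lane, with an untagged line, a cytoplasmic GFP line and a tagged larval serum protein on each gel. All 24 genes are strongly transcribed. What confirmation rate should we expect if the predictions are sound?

Review: Most readers will worry about tissue rupturing during bleeding, but the cytoplasmic GFP line should reveal that. My concern is that a single plentiful target vouches for two dozen different ones. A confirmation rate reflects both how many claims are true and how often the method sees a true one, and an easy target says little about the latter.

Here the serum protein will show that the blot worked. Other circulating proteins may still vanish, probably because tags disturb secretion, get cleaved off or are lost in background. The predictions would look worse than they are.

This assay can miss half or more of real hemolymph proteins, so twelve bands or fewer could come from a flawless list. Strong transcription is no assurance, since the limited evidence doesn't link it to detection. The authors should set their expectation with at least five known circulating proteins, comparably tagged and varied in abundance, size and processing. They should score these exactly like the candidates, retain the undetected ones, and compare their confirmations with 24 times the panel's detection rate.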